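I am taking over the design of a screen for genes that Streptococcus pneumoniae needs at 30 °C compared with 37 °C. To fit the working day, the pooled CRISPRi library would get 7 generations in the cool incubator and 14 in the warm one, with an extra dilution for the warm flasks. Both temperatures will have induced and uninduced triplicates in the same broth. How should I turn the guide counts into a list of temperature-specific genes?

My instinct is to double the cool log2 fold changes and subtract. But in pneumococcal CRISPRi pools, 7-generation and 14-generation values are not linearly related, so I could mistake the remainder for a temperature effect. Stopping the warm flasks at 7 generations would solve that and remove the extra dilution too.

If the schedule has to stand, I need a scatterplot of warm against cool values, with barely detected guides colored. A straight trend with slope around two lets me divide by generations. If only colored points stray, I will call them bounds and scale everything else.

A broader mismatch means growing the library at 37 °C for both lengths, handled alike. If that comparison scales properly, temperature or handling could be responsible, and I must keep the difference. If it does not, I can rerun matched or try cyclic LOESS to align the samples along smooth curves. That could wipe out a real general response to cold, so any hit resting on it will need its own mutant.

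I will ask for 7 generations at both temperatures.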